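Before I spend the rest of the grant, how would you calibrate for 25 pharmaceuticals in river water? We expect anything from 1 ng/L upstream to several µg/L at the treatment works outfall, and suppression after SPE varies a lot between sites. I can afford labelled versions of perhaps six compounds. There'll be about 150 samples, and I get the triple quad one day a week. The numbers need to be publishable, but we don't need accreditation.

I'd use solvent calibration with the six labelled standards added before SPE, then correct the other 19 compounds using spiked samples from each type of site. A single matrix-matched curve won't cover such variable suppression.

Choose labels for your priority compounds, spanning retention times and both polarities. Carbamazepine, diclofenac, sulfamethoxazole, atenolol, venlafaxine and ibuprofen are sensible candidates. Add about 50 to 100 ng/L, first checking the mix for unlabelled drug, which could swamp upstream levels.

Concentrate 500 mL to 1 mL and run eight to ten calibrators from 0.25 to 250 ng/mL (0.5 to 500 ng/L in water), weighted 1/x or 1/x². At the outfall, extract 25 to 50 mL with the same mass of labels, which also reduces suppression.

Spike a duplicate of about one sample in five before extraction, at two to five times its expected level. Use these to assign each compound its best surrogate. Where corrected recovery falls outside 70 to 130%, use a site-specific factor if reproducible. Otherwise, use standard addition for key compounds and report the rest as semi-quantitative.

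Allow six to eight instrument days, freezing extracts between them, with blanks and QCs in every batch. Before ordering, spend one day on spiked upstream and outfall extracts to see which compounds most need a label. Reviewers will want recovery, precision and quantitation limits for each water type.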